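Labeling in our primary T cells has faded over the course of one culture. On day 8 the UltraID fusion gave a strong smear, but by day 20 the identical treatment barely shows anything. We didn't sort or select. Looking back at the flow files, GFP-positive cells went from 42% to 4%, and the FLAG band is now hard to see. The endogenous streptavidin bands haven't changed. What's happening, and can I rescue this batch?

You're losing the expressing cells from the culture. The tenfold drop in GFP-positive cells is enough to explain both the weak FLAG band and the lost smear, and the unchanged endogenous bands show that detection is fine.

Most likely, untransduced cells are outgrowing them because the fusion slows growth or survival. The other possibility is that the promoter has quieted as the cells returned to rest, or has been silenced, which is particularly common with CMV.

To tell these apart, restimulate an aliquot with CD3/CD28 and IL-2, and run flow after 48 to 72 hours alongside unstimulated cells. A substantial GFP rebound means expression was tracking activation. Vector copy qPCR is more definitive if you saved early cells, since falling copies mean cell loss and stable copies mean reduced expression.

Rescue is worth trying if GFP rebounds or the donor is precious. With a rebound, label two or three days after restimulation, provided activated cells suit your question. Otherwise, sort the remaining positives and expand them for 7 to 10 days. Bear in mind that 50 million cells contain only 2 million positives before sorting losses, and those survivors may be unrepresentative. I'd use them for optimization and start fresh for proteomics.

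Next time, sort around day 5 to 7 and label by day 8 to 10, scaling up the starting culture to get your numbers. At 42% positive, you could even skip sorting if the controls are matched. Check GFP at each split, and freeze washed, labeled pellets at minus 80°C so donors can be enriched together.

Run a GFP-only or UltraID-only vector in parallel. If only the fusion declines, the bait is the burden, so use a lower viral dose or an inducible construct. If all decline with stable copy number, try an EF1α or MND promoter. And check the freezer for day 8 lysate, as you may already have usable material.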